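The LysM-EGFP reporter is used to tell two immune cells apart: in healthy mice, neutrophils glow brightly and monocytes moderately. In established Listeria infection of the spleen, their brightness overlaps and the old threshold confuses them.

Staining for βIII-tubulin is meant to measure axons growing from cultured retina. After interrupted blood flow, it also picks up more migrating support cells, exaggerating regrowth. Each identifier loses its exclusivity when circumstances change.

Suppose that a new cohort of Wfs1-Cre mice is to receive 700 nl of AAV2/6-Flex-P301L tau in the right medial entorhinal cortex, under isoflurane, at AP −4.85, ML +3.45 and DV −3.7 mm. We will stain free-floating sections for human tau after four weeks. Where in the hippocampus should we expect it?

Any forecast from the driver's name assumes that it selects the same cells everywhere, yet an unfamiliar setting can add others. Here Wfs1 is the identifier, and position changes instead of health. Ventral Wfs1 neurons may include dentate-projecting stellate cells, though that is unproven. Predicting CA1 alone would miss much of the spread.

Expect dentate tau with weaker CA1 labeling. With this driver, CA1-selective spread requires the dorsal site, DV −3.3 mm.

1. Pilot both depths with a Cre-dependent reporter and locate the axon terminals.
2. Map each tau injection's center and ventral extent, blind to hippocampal staining.
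3. Subtract dentate from CA1 density of tau-positive somata. Predict a positive value dorsally and, more tentatively, a negative one ventrally.
4. Report dorsal and ventral placements separately.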